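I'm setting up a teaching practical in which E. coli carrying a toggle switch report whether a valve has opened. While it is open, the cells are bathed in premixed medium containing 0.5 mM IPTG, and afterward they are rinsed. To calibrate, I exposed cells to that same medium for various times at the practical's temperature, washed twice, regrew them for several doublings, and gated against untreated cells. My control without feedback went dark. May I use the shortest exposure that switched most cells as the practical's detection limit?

Accepted answer: Yes, your time course answers the question you have.

A single concentration causes trouble when someone picks the customary dose and presents the resulting time as the fastest the switch can manage. Brief pulses can need much more inducer than continuous treatment does, so that figure may be several times too long. Your cells, however, will meet 0.5 mM whenever the valve opens, and you calibrated with that very medium. However quickly they might respond to something stronger, it would not change which openings they can record. You have no need for a dose series.

Go ahead and take the shortest tested exposure that consistently leaves more than half the cells on. The true boundary lies between that time and the preceding one, so add intermediate points if you want more precision. Your dark control supports reading the fluorescence as real memory.

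In the handout, give the duration as the limit at 0.5 mM IPTG, along with the fraction switched and the delay between rinsing and reading. Have the students use the same delay and growth conditions.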